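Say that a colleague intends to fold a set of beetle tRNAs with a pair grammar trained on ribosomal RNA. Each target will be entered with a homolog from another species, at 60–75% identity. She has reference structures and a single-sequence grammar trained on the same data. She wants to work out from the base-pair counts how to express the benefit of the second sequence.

Each predicted pair either appears in the reference or does not. With C correct, P predicted and R reference pairs, pooled over targets only, sensitivity is C/R and positive predictive value is C/P. Raising P at constant C therefore lowers only the latter, which is what happens when this kind of grammar aligns a tRNA to itself. Her partners, however, are 60–75% identical, inside the recommended 55–80% range, where both ratios gain about 20 points. She should fold as planned and report each ratio's difference from its single-sequence value.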